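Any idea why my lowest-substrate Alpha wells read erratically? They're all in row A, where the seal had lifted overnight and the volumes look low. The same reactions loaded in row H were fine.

It's almost certainly evaporation under the lifted seal. Losing liquid concentrates the beads, salt and detergent by a different amount in each well and changes the liquid height, so counts can move either way. Since the same reactions read properly in row H, the reactions and reagents are fine.

Exclude all of row A, including any wells that look plausible, note the seal failure and use row H. Check row B and any standards near the lifted edge for low volume too. Topping up won't reliably rescue the wells, so if you need the replicates, reload leftover reaction with fresh beads and a standard curve.

For the next plate:

- Make sure the plate top is dry, then press a fresh adhesive seal down with a roller, especially along the edges and corners. Use a new seal after each addition.
- Incubate in the dark in a closed box with a damp paper towel, away from vents and warm equipment. A spare plate on top helps keep the seal flat.
- For overnight incubations, fill the outer wells with buffer and keep samples inside them. If you need the whole plate, keep separating your replicates, which is what saved this run.
- Before reading, spin the sealed plate briefly to bring down condensation, and let it reach the reader's room temperature, since Alpha signal is temperature sensitive.

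If seals keep lifting, try a stronger foil seal, removed before reading, or use a same-day incubation once you've checked that your lowest samples still sit clearly above the blank.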